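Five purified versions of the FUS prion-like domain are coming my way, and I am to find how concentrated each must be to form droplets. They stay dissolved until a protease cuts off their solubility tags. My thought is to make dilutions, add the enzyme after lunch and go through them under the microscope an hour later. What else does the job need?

I should seal the samples as soon as the protease is in and image all five versions 12 hours later. Once its tag is off, this domain can remain clear for about 10 hours and then form droplets. An inspection after one hour could therefore make me call a concentration too low when it is already above the threshold, pushing my estimates upward. Every version needs the same wait for the comparison to be fair. I'll start at 8 pm, incubate at 20°C, image at 8 am and record each value as an apparent threshold at 12 hours.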